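"The lesion didn't take" would have been my verdict on a rat with normal orbitofrontal serotonin months after its fibres were chemically damaged. My reading says otherwise. Serotonin can collapse and then be restored, probably by regrowth from surviving cell bodies. I should remember that finding something at baseline tells me little about where it has been.

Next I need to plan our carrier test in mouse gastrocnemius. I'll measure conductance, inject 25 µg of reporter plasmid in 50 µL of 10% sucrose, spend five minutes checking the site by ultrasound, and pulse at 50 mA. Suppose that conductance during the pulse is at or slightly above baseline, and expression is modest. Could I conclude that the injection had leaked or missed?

I'd be judging an intervention from a single look, taken after the tissue had had a chance to reverse it. Success followed by recovery then resembles failure. My injection is the lesion, conductance is the serotonin, and the pulse is the terminal assay. Only the pattern carries over, since muscle probably recovers by ion diffusion and fluid dispersal. So no, I couldn't conclude that. A perfectly placed bolus would give the same reading, and I'd waste time correcting good technique.

The facts I need are that roughly 40% of the conductance drop goes in the first minute, and that by five it has all gone, possibly with an overshoot. A separate early group, as used for the rats, would verify the injection but leave my other mice without the stronger field, and with less expression. I'll therefore postpone the ultrasound, arm the stimulator beforehand and pulse every muscle immediately after injection. If conductance still isn't below baseline, I'll investigate placement and leakage.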